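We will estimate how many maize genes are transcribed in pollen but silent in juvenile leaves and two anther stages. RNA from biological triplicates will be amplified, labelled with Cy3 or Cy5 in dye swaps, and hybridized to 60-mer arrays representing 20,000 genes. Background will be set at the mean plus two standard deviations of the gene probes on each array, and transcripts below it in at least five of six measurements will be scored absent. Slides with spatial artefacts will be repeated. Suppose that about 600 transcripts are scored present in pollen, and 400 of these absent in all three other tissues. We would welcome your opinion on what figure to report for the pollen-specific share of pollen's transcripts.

My first instinct is to divide 400 by 600, but I want to follow a transcript through to its score. Suppose I am a moderately abundant message in a leaf. The tissue is cut and, assuming prompt freezing, I have little time to decay or be induced. I am extracted, copied and labelled, and over the hours of hybridization my copies find their probe and glow well above nonspecific binding. So far I still represent a transcribed gene.

Then I am compared with the mean plus two standard deviations of the gene probes. That population includes all the expressed genes, so I must outshine nearly every other message just to count as present. Only the top few percent will pass, whether intensities are raw or logged. The 600 pollen calls are 3% of 20,000, just what I would expect from such a cutoff, whereas pollen expresses thousands of genes and leaves and anthers more still. I am scored absent in all six measurements, and dye swaps or repeated slides cannot rescue me.

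Could this affect enough of the 400 to matter? If I am among pollen's brightest messages and merely ordinary in the anther, I am labelled pollen-specific. That should be common, particularly if the anthers already contain developing pollen. Some of the 400 will be truly specific, but the 600 also omit most of pollen's transcripts, so both numerator and denominator are wrong.

I would not report 67%, or any pollen-specific share, from these calls. They show only that about two thirds of pollen's brightest transcripts are not among the brightest in the other tissues. I would reset background using negative-control probes, or a well-supported population of non-hybridizing probes, rescore the existing scans and check some absences by RT-qPCR. I expect thousands of pollen transcripts and a considerably smaller specific share, but the figure has to come from that reanalysis.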